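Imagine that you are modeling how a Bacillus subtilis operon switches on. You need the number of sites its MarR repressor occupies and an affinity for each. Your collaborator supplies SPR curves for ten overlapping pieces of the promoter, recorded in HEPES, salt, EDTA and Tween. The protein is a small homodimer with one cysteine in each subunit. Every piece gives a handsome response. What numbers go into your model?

A quick fit could give you a promoter packed with tight sites where there is really one modest operator, and every predicted switching threshold would inherit that mistake. Remember that the instrument senses mass. Nothing in this buffer keeps cysteine reduced, and one per subunit is enough to tie dimers together.

So before fitting, ask for the identical experiment with pre-reduced protein and fresh 1 mM DTT in the running and dilution buffers. It should have been there from the beginning. Dilution, salt and competitor come later, since they leave disulfides intact. If most pieces fall silent, map the sites on the remainder and titrate the reduced protein for your affinities. If the pattern holds, look into electrostatic binding, aggregation and the chip surface.

We know this behavior from only one repressor, so check yours for larger species that disappear on reduction. And do not add a redox switch to the model yet. That requires transcript measurements under oxidant treatment and in a cysteine-to-serine mutant, bearing in mind that the substitution itself might weaken DNA binding.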